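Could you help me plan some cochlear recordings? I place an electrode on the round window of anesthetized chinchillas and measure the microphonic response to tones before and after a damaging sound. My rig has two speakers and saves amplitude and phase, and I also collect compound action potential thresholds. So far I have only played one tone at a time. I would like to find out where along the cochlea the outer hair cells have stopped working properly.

Single-tone responses are dominated by basal cells and can understate local damage. Add a suppressor tone to saturate cells at the place of interest, and measure what disappears.

Set the suppressor to that place's frequency at 55 dB SPL. From the other speaker, play a 30 dB SPL probe at that frequency divided by 2.1. At the probe frequency, subtract complex amplitudes: residual = CM(probe) − CM(probe + suppressor).

The spacing matters most. Nearly equal tones pick out the probe's peak, where phase turns quickly and neighboring currents mostly cancel. Around 4 kHz, that leaves a residual some 18 dB below the probe-alone response, even when the spectrum visibly ripples. Wide spacing picks out currents that add, leaving it only about 8 dB down and cutting averaging tenfold.

Sweep at a fixed ratio, and require baseline residuals 6 dB above noise, estimated as half the difference between repeats. Plot losses against suppressor frequency, because that is the place tested. Support is limited and does not cover apical damage, so check the map against your threshold shifts.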